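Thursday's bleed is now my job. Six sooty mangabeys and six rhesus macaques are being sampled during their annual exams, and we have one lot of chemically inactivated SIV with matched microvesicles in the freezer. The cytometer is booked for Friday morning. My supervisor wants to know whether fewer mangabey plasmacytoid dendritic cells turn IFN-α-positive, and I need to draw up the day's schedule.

The appointment I cannot miss is brefeldin A. If virus goes in at noon, both species get 10 µg/mL at 2 p.m., with harvest at 6 a.m. An evening addition would let the early mangabey burst drain into the medium, while the longer-running macaque cells would still stain. I could end up exaggerating the species difference. Tubes must also be processed as they arrive, because standing may dull mangabey cells. Neither precaution has much direct evidence behind it, so spare wells will test blocks at 4 and 8 hours.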